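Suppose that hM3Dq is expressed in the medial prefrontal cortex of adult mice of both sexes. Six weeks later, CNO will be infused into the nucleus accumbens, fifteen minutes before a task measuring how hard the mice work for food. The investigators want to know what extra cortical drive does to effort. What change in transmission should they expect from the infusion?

Model answer: The infusion reaches the output end of the neurons, whereas the receptor's reputation for excitation was built at the cell body. Generating spikes and releasing vesicles are separately regulated, so a manipulation that favors one may leave the other unchanged or oppose it.

No direction can therefore be promised. At rat ventromedial prefrontal inputs to the basolateral amygdala, terminal hM3Dq can reduce evoked currents in slices by about a third, for reasons unknown. That evidence is narrow and other laboratories report mixed outcomes, so for mouse accumbens it raises only a suspicion. If the same occurs there, the effects of losing cortical drive would be credited to gaining it.

The investigators should first determine the sign at their own synapse. They should co-express channelrhodopsin with the receptor and prepare accumbens slices lacking the source cell bodies. After five stable minutes of light-evoked currents near 100 pA, they should add 10 μM CNO and test the final five minutes for change either way, with channelrhodopsin-only mice as controls. The task should proceed as an activation experiment only if transmission rises.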